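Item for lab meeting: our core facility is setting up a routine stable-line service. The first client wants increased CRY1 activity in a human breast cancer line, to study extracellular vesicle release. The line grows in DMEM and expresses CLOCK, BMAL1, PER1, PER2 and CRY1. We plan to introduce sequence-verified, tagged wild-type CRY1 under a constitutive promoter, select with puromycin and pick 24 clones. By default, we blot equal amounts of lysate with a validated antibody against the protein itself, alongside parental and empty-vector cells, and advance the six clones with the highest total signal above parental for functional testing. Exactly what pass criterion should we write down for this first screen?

Ranking clones by total protein works when the transgene adds to a steady endogenous pool, so that more signal means more activity. The first step is to see whether CRY1 behaves that way.

CRY1 represses CLOCK–BMAL1, which drives transcription of the endogenous CRY1 gene and the PER genes. This line expresses those components, so the feedback may well operate, although expression alone does not prove it. An active transgene would then lower endogenous CRY1, and a clone with sustained repression could show a total signal close to parental. The parental baseline may also move, since CRY1 can oscillate and a medium change can synchronize the cells. A single harvest could therefore put the same clone above or below the threshold.

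Very strong expression would still exceed parental, so the default would probably find some expressing clones. However, it could discard effective moderate expressers and favour extreme ones, whose vesicle release is more likely to reflect overexpression stress. Later functional testing cannot recover clones already thrown away. Antibody validation does not solve this, because the antibody would be accurately reporting a total that is hard to interpret. Sequence verification removes concern about a mutant insert, and empty-vector cells cover selection effects, but neither establishes increased repression.

The tag distinguishes the introduced protein from the endogenous pool, and a direct CLOCK–BMAL1 target reports its effect. For 24 clones, that requires only a tag blot and a small qPCR run, with all cultures harvested at the same density and time after feeding.

The written criterion should be: “A clone passes if it shows full-length tagged CRY1 and has DBP or NR1D1 mRNA below the range of replicate parental and empty-vector cultures harvested in parallel. Total CRY1 need not exceed parental.” Advance the six with the clearest repression. Selecting on total signal alone carries a real risk of rejecting the very clones the client wants.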